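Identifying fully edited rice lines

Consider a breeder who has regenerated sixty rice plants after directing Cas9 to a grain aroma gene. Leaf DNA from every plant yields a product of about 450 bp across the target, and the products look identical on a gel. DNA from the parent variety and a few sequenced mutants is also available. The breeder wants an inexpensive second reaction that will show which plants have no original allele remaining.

Such products arise because repair often adds or removes only a few bases. A nested wild-type primer ending beside the PAM should reject these alleles, yet at 1.5 mM MgCl₂ Taq may amplify them anyway. Therefore, optimise both annealing temperature and magnesium until wild type amplifies reproducibly and known one-base mutants do not. Raising the temperature sometimes suffices in ordinary mix at 16–30 cycles. A narrow interval near 0.8–1.0 mM MgCl₂ can preserve discrimination for 40–45 cycles and detect approximately 1% wild type. Outcomes differ among laboratories, so confirm the conditions locally and sequence band-negative plants.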